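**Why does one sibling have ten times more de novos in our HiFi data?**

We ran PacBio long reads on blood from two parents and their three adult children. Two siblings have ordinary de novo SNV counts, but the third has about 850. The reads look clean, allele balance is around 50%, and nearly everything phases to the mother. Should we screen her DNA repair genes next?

**Best answer**

First look at where those 850 sit. A repair defect would scatter them over all the chromosomes. If most occupy a single stretch, suspect that the mother's blood has been taken over by cells that lost one copy of it. Her eggs can still carry that copy, so a child who receives it has variants you barely see in her. Siblings who received her other copy look normal.

Long reads cannot recover DNA missing from the tube, and inherited variants would give exactly your allele balance and phasing.

Across the stretch, compare both parents' het/hom ratios with other genomes. You are looking for a collapse in hers, together with an occasional read supporting the child's allele, so inspect the rejected calls too. Coverage may dip, though copy-neutral loss would preserve it. If the picture is ambiguous, genotype a non-blood tissue from her, where the sites should be heterozygous.

Then exclude the stretch and recount. If the total fits the parental ages at that birth, these data give no reason for the screen.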